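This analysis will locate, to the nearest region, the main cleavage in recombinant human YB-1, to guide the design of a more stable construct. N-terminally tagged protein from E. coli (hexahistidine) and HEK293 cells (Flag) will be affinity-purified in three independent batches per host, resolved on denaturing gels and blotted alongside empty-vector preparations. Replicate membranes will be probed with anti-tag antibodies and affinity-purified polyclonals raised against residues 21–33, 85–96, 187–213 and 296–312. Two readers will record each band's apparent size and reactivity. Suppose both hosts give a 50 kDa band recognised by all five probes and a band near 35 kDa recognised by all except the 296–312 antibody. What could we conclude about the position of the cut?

Your 35 kDa band keeps the N-terminal tag and three internal epitopes, so it behaves as an N-terminal fragment. I would consider whether the peptide antibodies could mislead you, particularly the 187–213 antibody, since YB-1 has several similar arginine-rich stretches. To change the assignment, though, it would have to recognise an upstream stretch on a fragment ending before residue 187, and that short fragment would have to run at 35 kDa. That is unlikely. YB-1 has 324 residues and runs at 50 kDa despite weighing about 36, so rough scaling puts your fragment at 220–230 residues, agreeing with the antibodies. The 296–312 antibody also distinguishes the two bands cleanly.

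Handling could contribute bands too. Anti-Flag beads can shed antibody chains near 50 and 25 kDa, but your empty-vector lanes and nickel-purified protein cover that. Heating or acid elution can break Asp–Pro bonds, but a break in the extreme C-terminal tail would remove too little to explain this shift. Proteolysis during extraction remains possible, although it would change when the cut happened without changing where.

You can conclude that the main fragment ends in the C-terminal domain, between the 187–213 and 296–312 epitopes, or approximately residues 213–296. The boundaries are slightly soft because a polyclonal can recognise part of its peptide. The size favours the earlier part of that interval, though anomalous migration prevents naming a residue, and the two hosts need not cut the identical bond. That is enough to choose the region to redesign; intact mass measurement of the fragment would define its end before you make point substitutions.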